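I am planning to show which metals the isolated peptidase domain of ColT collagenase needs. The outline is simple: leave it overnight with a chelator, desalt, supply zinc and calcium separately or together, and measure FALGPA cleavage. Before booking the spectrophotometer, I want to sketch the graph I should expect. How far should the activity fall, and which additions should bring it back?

I can't draw it until I name the chelator. For EDTA, I should sketch a lowered but still substantial bar with no metal, similar bars for each metal alone, and a taller one for the pair, up to about four times the baseline. For 1,10-phenanthroline, I should sketch four lowered bars with no recovery. Had I picked that bottle at random, I might have decided that neither metal mattered.

Why the difference? Phenanthroline could leave the zinc site permanently distorted, or some could slip through desalting and bind the zinc I add. I can choose a reagent without settling that.

EDTA is my first choice, then. Other labs' results are mixed, so I'll test both sketches on a small scale.

I'll begin with three solvent-matched tubes overnight at 4 °C, holding 10 mM EDTA, 10 mM phenanthroline and no chelator. Each gets desalted into 250 mM Tricine with 400 mM NaCl at pH 8.2. I'll stick to that buffer and to FALGPA, since those are the conditions my predictions apply to.

Next I'll split each tube four ways at 0.1 mg/ml, for no addition, 10 µM ZnCl₂, 10 mM CaCl₂ and the two combined. After 30 minutes at 4 °C, I'll read rates at 25 °C with matching metals in the assay buffer. Every rate gets divided by that of unstripped enzyme with both metals. I also need each treatment's own no-metal value, because a high baseline leaves less room for a rise.

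Any sample that ignores the combined metals gets another desalting, a zinc titration and more time. If it revives, I'll suspect carryover or incomplete reloading. If it doesn't, lasting damage is more likely.

Then I'll choose. If both chelators permit recovery, I'll stay with EDTA for convenience. If only one does, that one goes into the main experiment.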